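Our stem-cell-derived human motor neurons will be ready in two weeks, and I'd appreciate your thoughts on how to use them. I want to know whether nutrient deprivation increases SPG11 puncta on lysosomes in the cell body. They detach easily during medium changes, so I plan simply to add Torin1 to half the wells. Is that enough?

You need starved wells too. In HeLa cells, starvation brings SPG11 onto lysosomes, while Torin1 removes it. For neurons, don't assume that the treatments either match or oppose each other.

Divide your wells among normal medium, medium with 250 nM Torin1, and PBS with calcium and magnesium after three gentle washes. Try 1 h at 37°C first. Stain SPG11 together with mTOR, use LAMP1 in parallel, and count puncta at one threshold. Base your deprivation claim on starved versus fed neurons, and report Torin1 separately.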